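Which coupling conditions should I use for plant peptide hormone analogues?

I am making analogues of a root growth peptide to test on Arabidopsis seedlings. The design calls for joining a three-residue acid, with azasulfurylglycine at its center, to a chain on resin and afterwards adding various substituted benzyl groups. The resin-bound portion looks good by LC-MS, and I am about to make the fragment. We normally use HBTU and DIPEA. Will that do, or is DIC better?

Protect the sulfonyl-bound hydrazide nitrogen with Fmoc before using any activator. With hydrogen there, your main product may have gained just the fragment's first residue. Switching to base-free DIC is no reliable fix, as the acid can close to a sulfahydantoin.

Make your fragment with Alloc at the N-terminus and a tert-butyl ester at the other end. Give it 1.2 equivalents of Fmoc-OSu and 1.4 equivalents of sodium carbonate in aqueous dioxane, for an hour at 0 °C followed by 18 hours at room temperature. After a column, release the acid with 1:1 TFA/dichloromethane (1.5 hours).

Now couple for 18 hours in DMF, using 1.25 equivalents apiece of acid, DIC and HOBt. Cap with acetic anhydride, and only then strip the Fmoc (20% piperidine/DMF, 30 minutes, twice). Alloc keeps the terminus covered while you add your benzyl groups.

This behavior is known from just one peptide family, so cleave a few beads and confirm by LC-MS that all three residues arrived. A Kaiser test turns negative either way.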